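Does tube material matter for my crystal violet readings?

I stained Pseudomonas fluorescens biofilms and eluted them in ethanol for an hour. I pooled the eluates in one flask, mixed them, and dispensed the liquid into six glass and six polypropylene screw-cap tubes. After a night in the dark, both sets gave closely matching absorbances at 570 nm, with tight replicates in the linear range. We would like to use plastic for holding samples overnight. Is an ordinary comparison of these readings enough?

Yes, compare the readings as they stand.

Matching crystal violet readings can mislead when the groups are differently treated biofilms. One may retain more dye during ethanol elution, concealing a difference in staining. That comparison calls for eluting the same vessels again with 10% acetic acid and measuring the second fraction too.

Your groups, however, were created after you pooled and mixed the eluates. Every tube began with the same solution, so whatever stayed in the biofilms cannot favor glass or plastic. Extracting the growth vessels again would add nothing to this comparison.

1. Decide how large a difference would matter in your routine work. Base that margin on the effects you normally need to detect, rather than on these results.
2. Confirm that the tubes held equal volumes, stayed tightly capped, and were read at the same temperature. Evaporation would concentrate the dye.
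3. Subtract the ethanol blank from each reading. If you read a tube several times, average those readings so that each tube contributes one value.
4. Calculate the mean and sample variance for each material, and subtract the glass mean from the plastic mean.
5. Calculate the standard error of that difference as the square root of (plastic variance / 6 + glass variance / 6).
6. Form the 95% confidence interval as the difference ± t × standard error. A Welch t procedure in any statistics package will supply the degrees of freedom and the interval.
7. Accept polypropylene if the whole interval lies within your margin. If it straddles a limit, you need more data to decide.

Report that the conclusion applies to this ethanol eluate held overnight in the dark. To claim also that overnight storage matches immediate measurement, you would need a reading from the fresh pool.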